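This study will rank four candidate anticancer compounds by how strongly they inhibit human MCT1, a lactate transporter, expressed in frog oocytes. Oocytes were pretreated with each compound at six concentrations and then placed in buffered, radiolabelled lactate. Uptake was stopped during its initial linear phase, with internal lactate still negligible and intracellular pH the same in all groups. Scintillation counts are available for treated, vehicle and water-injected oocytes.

Lactate flux can misrepresent inhibition during sustained glycolysis, when accumulating lactate restores export or falling intracellular pH slows production. Here, uptake was measured under a common imposed gradient before lactate accumulated, so it is proportional to permeability and the standard analysis applies.

We will subtract counts from water-injected oocytes, divide by the similarly corrected vehicle counts, and fit the remaining activity against log concentration. Compounds will be ranked by half-maximal inhibitory concentration, with confidence intervals. Effects on sustained glycolysis are inconsistent across cell lines, so readers should verify those in their own cells.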